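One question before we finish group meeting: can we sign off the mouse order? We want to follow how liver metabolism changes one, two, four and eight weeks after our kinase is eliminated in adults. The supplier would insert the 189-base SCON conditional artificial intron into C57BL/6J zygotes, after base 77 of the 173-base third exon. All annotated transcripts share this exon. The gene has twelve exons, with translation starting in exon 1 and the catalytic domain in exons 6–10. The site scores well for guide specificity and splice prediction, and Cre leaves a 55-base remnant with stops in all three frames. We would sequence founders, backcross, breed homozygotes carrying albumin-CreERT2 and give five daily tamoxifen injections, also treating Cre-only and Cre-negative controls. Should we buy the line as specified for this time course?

The time course requires an allele that works normally before tamoxifen and is null afterwards. Insertion splits exon 3 into pieces of 77 and 96 bases, both ordinary exon sizes, and the splice prediction is good, so there is no particular reason to expect poor baseline expression. An annotated isoform cannot escape, since all share the exon. Founder sequencing and backcrossing address editing errors, while the controls cover tamoxifen and Cre effects. Residual protein could blur the first week, but that applies to any inducible deletion and does not count against this line.

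The harder question is whether the stops will remain in the mature message. If the remnant is retained, translation ends well before the catalytic domain and nonsense-mediated decay should follow. If all of exon 3 is skipped, the loss of 173 bases shifts the frame, which should also give a null.

There is another route, however. Cre disables SCON by removing its branch point, leaving its splice donor in place. That donor could join the intact acceptor of exon 4, discarding the remnant's stops together with the rest of exon 3, although results on whether this happens differ between labs. The message would lose 173 minus 77, or 96, coding bases, which is exactly 32 codons. It would stay in frame, escape nonsense-mediated decay and encode a protein with the whole catalytic domain.

Neither the frequency of that splice in liver nor the activity of the shortened protein can be predicted from these facts. Nevertheless, it could leave working kinase in mice that genotype as fully recombined, and founder sequencing would not reveal it. Discovery might come only after a year or so of breeding, whereas changing the design now costs little.

The order should therefore not be signed as specified. The supplier should move the insertion to a well-scoring site where neither the whole exon nor the portion downstream of the insertion has a length divisible by three. The frame arithmetic is certain and functional rescue is only a risk, but confidence is high that it justifies the redesign.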